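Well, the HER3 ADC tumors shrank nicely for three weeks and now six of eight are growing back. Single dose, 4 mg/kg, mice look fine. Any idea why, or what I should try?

Most likely the dose simply wore off. Most ADCs have half-lives of days in mice, so little remains by three weeks and surviving cells grow back. That alone doesn't suggest resistance.

I'd redose the six now at 4 mg/kg, provided they're comfortably below your size limit. If you can spare two, harvest those beforehand for HER3 staining alongside controls. Shrinkage over the next 7 to 14 days would point to insufficient exposure. Leave the two that are still controlled untreated to see how durable their responses are.

If the second response is weak, consider reduced HER3, poorer delivery into larger tumors, or payload resistance such as drug efflux. Check surface HER3 by flow with a noncompeting antibody, and compare recovered and parental cells against ADC and free payload. Resistance to both argues for another payload class, while HER3 loss favors a bystander payload or another target. If both still work, treat smaller tumors or raise the dose.

Next study, start at 150 to 250 mm³ and compare your single dose with 4 mg/kg weekly for three doses and, if the payload allows, a single 8 to 10 mg/kg dose. Include vehicle and isotype ADC, and follow regrowth for at least 60 days. Bleeds on days 1, 7 and 14 will reveal fast clearance, which is particularly common in NSG mice.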